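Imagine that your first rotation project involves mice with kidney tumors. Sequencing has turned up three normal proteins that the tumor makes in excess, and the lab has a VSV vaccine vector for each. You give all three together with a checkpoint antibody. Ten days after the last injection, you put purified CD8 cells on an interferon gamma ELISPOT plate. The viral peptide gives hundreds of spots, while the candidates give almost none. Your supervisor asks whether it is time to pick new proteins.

Your answer should be, "Not until we have looked at day 30." Those viral spots tell you that the injection worked. They cannot tell you when the self-antigen response peaks. That response can still be climbing during the weeks when you would expect antiviral cells to contract. And remember, you split the dose three ways, which can keep a real response out of sight for longer.

Why the lag? Perhaps precursors are rare, antiviral cells compete early, or the tumor keeps supplying antigen. None of that is proven, and we don't know how general the pattern is.

So measure it. Assign mice in advance to days 10 and 30 after the final dose, and let the later group decide. Give each date an antibody-only group and an irrelevant-vector group with matching total dose and antibody. Treat early enough that controls survive, and count deaths, because survivors can flatter your average. Keep antigens whose specific, background-subtracted counts beat the same day's vector controls. Before you abandon the others, try each alone at full dose.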